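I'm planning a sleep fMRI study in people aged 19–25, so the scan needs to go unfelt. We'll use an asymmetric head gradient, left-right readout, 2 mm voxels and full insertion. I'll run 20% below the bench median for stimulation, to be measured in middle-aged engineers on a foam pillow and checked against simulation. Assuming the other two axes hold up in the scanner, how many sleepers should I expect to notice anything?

Best answer: Your margin is subtracted from a number belonging to different people in an unverified position. A margin helps only if it exceeds the bias in that number, and checks on less sensitive axes can't reveal how big the bias is.

The engineers will probably lie farther out than your sleepers, and they're older. Both raise thresholds, so you could be running above your sleepers' true median. More than half might feel it, and you might blame the lost sleep on noise.

The left-right axis stimulates the nose and forehead, and its scanner threshold can be a third or more below the bench value, even with matching simulations and rough agreement on other axes. It is especially sensitive to age and to footward shifts, roughly 20 mT/m per centimeter. These sizes come from one coil, so measure yours. Test that axis in the scanner in 20–30 young adults, at your readout's rise time, with the glabella's position checked on localizers. Then choose an amplitude low on the fitted response curve, because half of people feel the median.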